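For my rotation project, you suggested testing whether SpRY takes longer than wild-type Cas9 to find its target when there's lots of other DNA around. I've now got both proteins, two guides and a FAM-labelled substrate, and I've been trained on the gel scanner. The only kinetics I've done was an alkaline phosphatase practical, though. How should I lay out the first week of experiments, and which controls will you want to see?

Aim to finish the week with cleavage time courses for both proteins, with and without competitor, using one guide. The key result is how much competitor slows each protein relative to its own baseline, because SpRY may cut more slowly anyway. Unlike alkaline phosphatase, Cas9 effectively cuts once, so you use excess enzyme and follow the fraction cleaved.

1. On Monday, check that both proteins cut. The target needs an NGG PAM for wild type. Preassemble protein with 1.5-fold excess guide for 10 minutes, then try 50 nM complex and 10 nM substrate for an hour at 37 °C in 20 mM HEPES pH 7.5, 100 mM KCl, 5 mM magnesium chloride and 1 mM DTT.
2. On Tuesday, titrate each complex against fixed substrate to estimate its active fraction, then match active concentrations.
3. On Wednesday, sample at 0, 15 and 30 seconds and 1, 2, 5, 15 and 60 minutes. Quench into an equal volume of formamide with 50 mM EDTA, heat, and run a urea gel. If cleavage is mostly over by 15 seconds, move everything to 25 °C.
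4. On Thursday, try 0, 3, 30 and 300 µg/mL competitor at two timepoints, one early and one late. Use target-free plasmid. Premix it with substrate and start by adding enzyme. Sheared sperm DNA would need its own titration, since the same mass can inhibit far more, leaving wild type at a low plateau and SpRY with no product to measure.
5. On Friday, run full curves for both proteins side by side, without competitor and at a concentration that gave measurable slowing while both still cut.

I'll want to see substrate alone, protein without guide, a non-targeting guide if available, and no-competitor reactions on every gel. Also check that the guide survives incubation with your plasmid, as preps can carry RNase A.

Calculate product divided by total lane signal, fit a single exponential, and bring me the rates, plateaus and raw scans. A lower plateau suggests enzyme is being trapped or lost, so let it vary in the fit and don't rescale curves to their endpoints. Fill and label your quench tubes beforehand, and leave triplicates and the second guide for week two.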